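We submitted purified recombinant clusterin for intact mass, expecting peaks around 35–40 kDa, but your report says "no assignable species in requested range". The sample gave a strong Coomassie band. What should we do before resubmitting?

I'd deglycosylate and reduce it, and request a wider mass range. Assuming it was secreted from mammalian or insect cells, there are two likely problems:

- Clusterin is heavily glycosylated, so a strong gel band can represent too many overlapping masses for us to assign.
- The 35–40 kDa figure describes its two chains on a reducing gel. Unreduced, they stay linked, with about 50 kDa of polypeptide plus glycans. Recombinant material may also remain uncleaved.

Denature about 20 µg with heat, 10 mM DTT and an MS-compatible surfactant, cool, then digest with PNGase F overnight at 37 °C. Avoid kit buffers containing SDS or NP-40, which suppress the signal.

Compare treated and untreated aliquots on a reducing gel. Sharper bands near 25 kDa indicate separated chains, while one near 50 kDa indicates precursor. Either is worth resubmitting. If yours came from E. coli, skip PNGase F and expect a single chain, near 50 kDa if full length.

Please send the tagged construct sequence, host and buffer composition, and request 20–90 kDa. Calculate masses without the signal peptide, adding 0.98 Da per deglycosylated site. Ask us to reprocess the existing data over that range first. If both attempts fail, peptide mapping can confirm identity.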